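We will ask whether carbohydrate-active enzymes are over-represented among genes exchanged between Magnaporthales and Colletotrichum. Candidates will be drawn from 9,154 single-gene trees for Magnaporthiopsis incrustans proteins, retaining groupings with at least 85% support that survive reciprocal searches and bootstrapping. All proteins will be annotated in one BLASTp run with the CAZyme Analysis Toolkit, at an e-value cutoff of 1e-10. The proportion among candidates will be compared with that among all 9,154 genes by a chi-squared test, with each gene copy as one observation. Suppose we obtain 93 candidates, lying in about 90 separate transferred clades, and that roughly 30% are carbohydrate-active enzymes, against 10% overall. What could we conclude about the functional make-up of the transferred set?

We will read this as a roughly threefold enrichment of carbohydrate-active enzymes, with about 28 observed against nine expected, which is highly significant by chi-squared. Duplication after transfer could inflate that count if a few acquired genes had expanded into large families. However, 93 candidates in about 90 separate clades leaves only about three extra copies. Even if all three were carbohydrate-active enzymes, counting each clade once would give about 25 of 90, or 28%, still far above 10%. The enrichment therefore holds, and we will conclude that carbohydrate-active enzymes, although a minority of the transferred set, are about three times as frequent there as among the genes surveyed.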